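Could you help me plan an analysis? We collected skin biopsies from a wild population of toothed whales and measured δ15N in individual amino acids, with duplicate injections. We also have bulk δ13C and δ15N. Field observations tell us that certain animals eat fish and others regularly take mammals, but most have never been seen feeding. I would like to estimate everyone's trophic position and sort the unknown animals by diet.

Begin by testing a proline-based estimate on your animals of known diet. Its support comes from a few wild populations, without controlled feeding trials, and results differ among labs. It can even misrank species, so each new species, tissue and population needs checking.

1. Clean the data. Find the peak size below which duplicates diverge, and discard those measurements.

2. For the reference animals, calculate TP = 1 + (Pro − Phe − 3.1)/4.5 from proline and phenylalanine δ15N. Compare this with one plus the diet-weighted mean TP of their prey. If it misses badly, do not rely on it. Avoid the familiar TP = 1 + (Glu − Phe − 3.4)/7.6, which can run two levels low. That gap grows less than assumed, partly because phenylalanine itself seems to become enriched. Pooling amino acids or using two enrichment factors also falls short.

3. If the check passes, apply the proline equation to everyone, keeping 4.5‰ throughout. Repeat with 5.5‰ only as a sensitivity test, since that value was fitted retrospectively to fish-eaters.

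4. Report each estimate with SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, where sPro and sPhe are analytical standard deviations. Expect about 1.5 levels at TP 4. Compare animals only within one population and tissue, where much of that error is shared.

5. Before attributing high phenylalanine to another feeding area, regress phenylalanine plus lysine against bulk δ13C and δ15N. Strong relationships suggest different baselines. Weak ones among animals sharing waters favor trophic enrichment.

6. Sort diets separately, because TP can miss occasional mammal-eating and threonine is undependable in skin. Cluster untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine values, using Euclidean distance and complete linkage. Label clusters from your reference animals, allowing for roughly one in four being misplaced.

Skin records only recent months, so hunting in other seasons may go unseen.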